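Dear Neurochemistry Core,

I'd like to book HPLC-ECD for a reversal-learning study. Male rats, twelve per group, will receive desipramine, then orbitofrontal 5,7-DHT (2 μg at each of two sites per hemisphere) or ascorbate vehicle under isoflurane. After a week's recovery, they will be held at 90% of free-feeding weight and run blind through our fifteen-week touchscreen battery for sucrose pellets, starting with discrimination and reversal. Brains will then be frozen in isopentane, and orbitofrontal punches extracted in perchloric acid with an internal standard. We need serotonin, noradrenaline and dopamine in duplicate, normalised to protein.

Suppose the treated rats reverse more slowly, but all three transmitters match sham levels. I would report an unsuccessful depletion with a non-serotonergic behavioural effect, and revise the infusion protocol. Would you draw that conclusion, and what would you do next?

Your interpretation depends on whether tissue collected at the end represents the cortex at the time the rats were reversing.

An ineffective infusion is possible, since 5,7-DHT oxidises readily and injections can miss, but you are using ascorbate and a plausible local dose. Assay failure is a less convincing explanation. Rapid freezing, perchloric acid and an internal standard should preserve and reveal a substantial group difference. Desipramine limits noradrenergic damage, and measuring both catecholamines provides a check on lasting off-target loss. Punches extending beyond the lesion could dilute a deficit, although well-placed ones should not erase a large one.

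Timing is the stronger concern. Reversal comes at the start of your battery, probably within the first several weeks after surgery, whereas the brains are collected at about sixteen weeks. A local, modest dose of 5,7-DHT destroys terminals while largely sparing the raphe cell bodies, and serotonergic axons are unusually capable of sprouting and regrowing over months. Surviving fibres can also increase synthesis. Serotonin could therefore have been markedly depleted during reversal and back at sham levels by the time we measure it.

A failed lesion and a successful lesion followed by recovery would give the same terminal result. Slower reversal would not prove that depletion occurred, but normal late concentrations would not make the effect non-serotonergic either. Revising the infusion on that evidence could mean abandoning a working method, and raising the dose could introduce nonspecific damage.

I would not draw your conclusion, and would report that transmitter content matched sham levels at sixteen weeks, with depletion during reversal undetermined. I am confident that recovery is a serious risk, though less sure that it would be complete. Keep the infusion protocol and make one addition: a small satellite cohort of lesioned and sham rats, treated and food-restricted identically, and collected for the same assay when reversal testing would occur. Only if their serotonin is also normal would I revise the infusion.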